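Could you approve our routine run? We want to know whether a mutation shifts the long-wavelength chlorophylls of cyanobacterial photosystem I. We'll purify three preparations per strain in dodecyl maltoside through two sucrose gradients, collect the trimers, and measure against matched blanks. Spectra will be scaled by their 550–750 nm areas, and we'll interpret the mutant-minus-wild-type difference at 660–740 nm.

You are attributing a fraction's absorbance to the complex within it, which can mislead whenever accompanying material gives the same kind of signal. In these preparations, loose carotenoid can come through two gradients unequally and resemble a mutation effect at 350–520 nm.

To interfere, though, it has to absorb where you look. These carotenoids contribute essentially nothing at 660–740 nm, and your scaling also avoids their main bands.

Go ahead as written. Measure at an absorbance near 0.8 at 680 nm, correct the baselines, and use equal chlorophyll counts when scaling for a pure shift. Subtract directly, and judge the red feature against the variation among your wild-type preparations.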